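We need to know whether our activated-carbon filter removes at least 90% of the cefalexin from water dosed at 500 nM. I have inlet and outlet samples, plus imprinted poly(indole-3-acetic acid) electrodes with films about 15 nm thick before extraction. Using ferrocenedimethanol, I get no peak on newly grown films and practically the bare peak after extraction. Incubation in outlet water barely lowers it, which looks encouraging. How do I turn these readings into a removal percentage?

Remeasure both waters with ferricyanide before calculating any removal. Your extracted films hardly obstruct ferrocenedimethanol, so its peak could stay high even with the binding sites filled. A useless filter could give the same outlet reading as an excellent one. Blocking before extraction offers no reassurance, because extraction thins and opens the polymer.

Read newly extracted films in 10 mM ferricyanide in phosphate buffer, pH 7.4. You want a measurable peak, I₀, distinctly smaller than on bare carbon. If this probe also recovers fully, suspect film damage and extract more gently. Support for ferricyanide is limited to very few systems, so verify that a known standard lowers its peak more on imprinted than on non-imprinted films.

Give each standard or sample a fresh film and about 30 minutes of stirred, probe-free incubation, with matching rinses before and after. Read I, then calibrate (I₀ − I)/I₀ against log concentration over 10–1000 nM.

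Removal is 100 × (1 − outlet concentration/inlet concentration). Your decision turns on 50 nM, so check that you can distinguish that level from blanks and recover it when spiked into outlet water.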